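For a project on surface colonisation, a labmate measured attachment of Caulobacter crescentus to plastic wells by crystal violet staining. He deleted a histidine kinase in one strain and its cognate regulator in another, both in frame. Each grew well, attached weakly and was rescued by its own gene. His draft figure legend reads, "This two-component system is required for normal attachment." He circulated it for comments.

The legend goes beyond the evidence, which shows that losing either gene weakens attachment. Two single mutants can agree even though cells lacking both genes attach normally. One possible reason is that each leftover protein exchanges phosphate with the wrong partners. Adding back the missing gene restores function and proper pairing at once, so rescue is expected either way. Healthy growth and intact reading frames do not separate these explanations.

He should make an unmarked deletion of both genes and stain it on the same plates as the wild type and singles, all carrying empty vector. Each mutant also needs a complemented counterpart at near-native expression, with both genes returned to the double.

A weakly attaching double that is rescued would justify the legend. A double whose confidence interval rules out a meaningful defect would show that the system is dispensable in this assay. He should then return each gene alone to see whether weak attachment reappears. How often such reversals occur is unknown, and the proposed cross-talk is unproven, so his own double must decide.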